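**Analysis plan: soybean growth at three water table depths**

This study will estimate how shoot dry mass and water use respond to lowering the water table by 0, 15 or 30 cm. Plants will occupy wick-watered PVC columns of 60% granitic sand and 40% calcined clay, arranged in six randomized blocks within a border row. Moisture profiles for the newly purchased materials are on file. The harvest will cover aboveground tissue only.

Treatment contrasts require healthy controls, so two conditions must be met before sowing.

First, every rooting column, including borders, will receive an open-ended polyethylene sleeve. Unsleeved PVC can restrict soybean shoot growth and rooting depth even under ample water, and blocking cannot remove a handicap shared by all columns. Support comes from a single system and supplies neither a cause nor a correction factor. Sleeves may be dropped only if a replicated comparison shows comparable shoot mass and rooting depth without them.

Second, the purchased clay must carry soybean to maturity without necrotic spotting or premature death. The filed profiles cannot establish this, because good capillary supply can coexist with injury.

We will then model each outcome with depth and block as factors. Water use will equal reservoir drawdown times reservoir cross-sectional area, excluding four days after each depth change. We will verify stable moisture and negligible drawdown after cutting.

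Before interpreting contrasts, we will examine rooting depth in three controls. Stunting will prompt checks of sleeves and clay, then near-surface moisture.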